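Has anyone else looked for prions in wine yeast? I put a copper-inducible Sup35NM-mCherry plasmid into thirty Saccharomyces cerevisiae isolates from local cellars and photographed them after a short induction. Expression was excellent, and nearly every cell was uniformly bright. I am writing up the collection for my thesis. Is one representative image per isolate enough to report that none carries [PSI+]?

The mCherry tag is what stands out here. With that fusion, established [PSI+] strains generally look uniform too. The likely explanation is that proteolysis frees glowing pieces that cannot enter aggregates, so strong signal is no reassurance.

List your isolates as undetermined and repeat the survey with Sup35NM-GFP, or Sup35NM-TagRFP-T if you only have red filters. Give known [PSI+] and [psi-][pin-] strains the same plasmid and copper treatment, and compare the fractions of cells with foci. A negative is reportable only when your positive reference displays its aggregates.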